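Efflux assays measure how much cholesterol cells hand over to serum. With human serum, the transporter ABCA1 carries a substantial share. Expecting that share with mouse serum overstates it severalfold, possibly because mouse serum has less of the particle that accepts the transporter's cargo. The general risk is that an expectation preserves the makeup of the material it came from.

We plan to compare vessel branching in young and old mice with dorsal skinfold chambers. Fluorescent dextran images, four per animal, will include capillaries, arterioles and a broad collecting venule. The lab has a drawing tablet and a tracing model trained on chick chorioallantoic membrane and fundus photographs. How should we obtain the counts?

The model would be judging material unlike its training examples, and such tools tend to read the new as though it were the old.

| Efflux | Tracing |
|---|---|
| Experience with human serum | Training photographs |
| Mouse serum | Chamber fluorescence |
| Possibly scarcer acceptor | Possibly unfamiliar vessel width and texture |
| Overstated transporter share | Overstated branching |

The last row is known from experience with one tool, and analogy alone wouldn't supply it. The model can draw one thick vessel as a network and mark a single fork repeatedly. Counts can reach about ten times a manual count while length agrees and the overlay looks good, so larger venules could pass for richer branching.

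Inspect the widest vessels first. Decide whether capillaries count, then have one rater mark junctions in pilot regions from both ages before seeing the overlay. Zoom in, expecting one centerline per vessel and one marker per fork. If false junctions are common or differ with age, count by hand.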